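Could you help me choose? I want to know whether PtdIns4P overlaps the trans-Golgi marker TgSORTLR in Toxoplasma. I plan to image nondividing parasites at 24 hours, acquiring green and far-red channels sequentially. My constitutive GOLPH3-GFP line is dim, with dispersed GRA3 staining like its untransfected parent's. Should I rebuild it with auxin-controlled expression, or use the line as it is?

Bleed-through is the usual worry with overlap, but sequential acquisition of such widely separated colours deals with that.

The more interesting issue is that your label lives inside the cells it describes. A label can change its subject, as when Congo red in agar stunts fragile bacterial mutants and makes them seem short of polysaccharide. For a lipid probe to do so, enough must bind to disturb traffic. Abundant, tight-binding P4M does disturb it, probably by sequestering PtdIns4P. Dense granule cargo collects in small vesicles, forming a bright spot that resembles the Golgi even while growth is normal.

That artefact shows up as clustered GRA3, and yours matches the probe-free parent. A weak binder, dimly expressed, with undisturbed cargo is just the condition under which this mapping works. Use the line as it is. Collect your images, measure the correlation with TgSORTLR, and report overlap as evidence of a trans-Golgi pool.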